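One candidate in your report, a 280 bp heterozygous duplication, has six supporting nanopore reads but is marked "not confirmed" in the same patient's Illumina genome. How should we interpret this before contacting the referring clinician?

Treat it as a credible candidate awaiting validation. "Not confirmed" is weak evidence against it, because short-read callers often miss duplications of this size. At 280 bp, depth and read-pair signals are weak, so detection rests on junction reads that may be misaligned or poorly represented.

First review the nanopore alignments. Six independent, well-mapped reads out of about 12 to 20, on both strands and one haplotype, would fit a heterozygote. Six out of 60 would suggest mosaicism or an artefact. Check that the extra sequence matches the adjacent reference, since an Alu insertion is about the same size.

Then inspect the Illumina data for soft-clipped reads and filtered calls, and confirm sample identity by SNP concordance. Don't reject the call on absent junction reads alone. In tandem repeats, even a distinctive junction may have almost no correctly sequenced Illumina reads crossing it, despite normal local depth.

If it could affect the diagnosis, run flanking PCR on the original DNA alongside a normal control, then Sanger sequence the larger product. Expect a normal band and one 280 bp longer. The shorter allele can outcompete the longer, so try junction-specific PCR before accepting a negative.

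I'd contact the clinician once you have that result and have assessed the effect on the gene. If a care decision is imminent, tell them now that it is a provisional long-read finding, with targeted confirmation needed before anyone acts on it.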